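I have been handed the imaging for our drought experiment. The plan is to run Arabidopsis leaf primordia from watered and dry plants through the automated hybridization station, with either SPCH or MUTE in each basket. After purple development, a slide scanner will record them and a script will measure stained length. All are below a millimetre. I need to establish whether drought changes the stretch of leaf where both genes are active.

The script can only measure what the chemistry reveals. If drought leaves SPCH cells more thinly scattered, NBT/BCIP might miss them, and I would report a shorter domain with less MUTE overlap. Automation would simply make that error consistent. I need tyramide fluorescence and confocal time, even with one gene per basket.

I can keep the DIG hybridizations. After the stringent washes I will add peroxide, blocking solution, mouse anti-DIG and peroxidase anti-mouse, with washes, followed by Alexa Fluor 488 tyramide. First I must titrate the antibodies and development until sense samples stay blank. I also need two days for 1% Calcofluor White in ClearSee.

My stacks must cover whole leaves, including tips that look empty. I will record epidermal cells with clustered dots, calculate distance from the base divided by primordium length, and compare treatments at similar lengths.

I do not know that the stain fails in our plants, since evidence for the problem is slim. Running some purple samples from each treatment alongside will let me check.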